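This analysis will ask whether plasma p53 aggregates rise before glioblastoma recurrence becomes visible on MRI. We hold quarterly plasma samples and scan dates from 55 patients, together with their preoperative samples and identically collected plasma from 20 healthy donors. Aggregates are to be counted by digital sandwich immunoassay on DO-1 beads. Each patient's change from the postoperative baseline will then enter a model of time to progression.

Before modelling, we will compare DO-1 and PAb240 detection on at least ten preoperative and ten donor plasmas. We will adopt whichever separates them and keeps donors near the blank. We expect this to be PAb240, which requires unfolded p53. DO-1 detection reads high even in healthy people, probably through native dimers and tetramers, so its trends could merely follow normal protein. Brightness on recombinant aggregates will not count, as it favours the less discriminating pair. Use for recurrence is unproven, and any association will need an independent cohort.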